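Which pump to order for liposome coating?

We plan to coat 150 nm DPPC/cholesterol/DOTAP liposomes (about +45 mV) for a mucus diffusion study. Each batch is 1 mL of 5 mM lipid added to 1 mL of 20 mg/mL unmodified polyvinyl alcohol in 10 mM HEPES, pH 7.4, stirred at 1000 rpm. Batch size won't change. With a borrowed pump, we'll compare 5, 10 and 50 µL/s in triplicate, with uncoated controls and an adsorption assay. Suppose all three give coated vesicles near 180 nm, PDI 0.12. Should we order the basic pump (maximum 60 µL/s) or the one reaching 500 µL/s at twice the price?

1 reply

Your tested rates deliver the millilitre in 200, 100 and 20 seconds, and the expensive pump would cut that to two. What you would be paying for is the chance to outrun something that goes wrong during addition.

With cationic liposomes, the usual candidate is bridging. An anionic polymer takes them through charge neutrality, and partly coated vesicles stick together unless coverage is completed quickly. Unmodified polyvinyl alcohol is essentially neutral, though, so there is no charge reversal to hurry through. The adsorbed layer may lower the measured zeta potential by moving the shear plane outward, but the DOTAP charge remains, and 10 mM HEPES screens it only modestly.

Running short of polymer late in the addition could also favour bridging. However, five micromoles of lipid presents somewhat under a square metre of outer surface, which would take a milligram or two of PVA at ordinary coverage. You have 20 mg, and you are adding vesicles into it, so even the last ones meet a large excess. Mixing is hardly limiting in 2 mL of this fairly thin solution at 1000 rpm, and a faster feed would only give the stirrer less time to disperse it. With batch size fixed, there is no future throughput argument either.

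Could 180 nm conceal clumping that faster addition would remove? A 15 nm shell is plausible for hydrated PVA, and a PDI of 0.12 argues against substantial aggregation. Agreement among the three rates would not settle that alone, because even the shortest addition lasts 20 seconds, which could be ample time for the first vesicles to be coated before the last arrive. With an anionic polymer, those early vesicles would turn negative and could stick to the positive newcomers to a similar extent at all three rates. You would then want to try a near-instant injection before deciding that rate was unimportant. Can early and late vesicles carry opposite charges in your mixture? They cannot, since unmodified PVA brings essentially no charge with which to reverse the DOTAP. Coated and fresh vesicles have no electrostatic attraction for a faster pump to outrun.

Given those results, with your adsorption assay and uncoated controls confirming the coat, order the basic pump. Any of the tested rates will do, and 10 µL/s sits comfortably within its range while finishing a batch in under two minutes.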